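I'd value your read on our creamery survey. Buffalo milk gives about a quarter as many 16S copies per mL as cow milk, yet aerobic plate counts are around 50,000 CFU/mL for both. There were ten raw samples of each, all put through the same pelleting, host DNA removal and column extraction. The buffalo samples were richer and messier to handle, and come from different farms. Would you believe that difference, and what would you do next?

I wouldn't believe it yet. Buffalo milk has more fat and casein, so the same prep can recover less from it, and the similar plate counts point that way. I'd consider these causes, in order:

1. Cells are being lost during the prep. Cream carries bacteria away, while bulky casein pellets hinder lysis and overload columns. Try diluting the milk with an equal volume of buffer, adding EDTA at pH 8 to about 50 mM final, and mixing for 10 minutes before spinning at around 10,000 g for 15 minutes. Do this even if you already treat the pellet with EDTA, because by then the casein has packed into a clot. That order can cost severalfold in 16S signal from host-depleted cow milk, and the spike test below will show whether buffalo milk suffers more. Disperse the cream in warm PBS, respin it and pool the pellets. Wash twice before host removal, since EDTA inhibits DNase.

2. The buffalo extracts are inhibiting the qPCR. Dilution or an extra cleanup should fix that.

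3. The communities really differ. Farms can harbor organisms with different 16S copy numbers, culturability and tolerance of host removal, so equal CFU needn't mean equal copies.

Start by running your existing extracts neat and at 1:10. Expect a gap of about 3.3 cycles, with a clearly smaller one indicating inhibition.

Next, take three or four milks of each type and spike them before the first spin with equal numbers of an organism absent from your samples. Extract them by both the current and modified methods, include the spike in buffer alone, and measure recovery with a specific qPCR. Use fresh whole cells, because host removal would destroy a DNA spike. Keep the cream and supernatants so you can trace any losses.

If buffalo recovery is about a quarter of cow recovery, you have your explanation, and I'd redo both sets with the better method. If it stays poor, try bead beating 1 mL of whole milk without host removal. If recoveries match and the gap persists, believe it for these samples, but you'd need several farms per species, ideally some keeping both, to attribute it to the animal.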